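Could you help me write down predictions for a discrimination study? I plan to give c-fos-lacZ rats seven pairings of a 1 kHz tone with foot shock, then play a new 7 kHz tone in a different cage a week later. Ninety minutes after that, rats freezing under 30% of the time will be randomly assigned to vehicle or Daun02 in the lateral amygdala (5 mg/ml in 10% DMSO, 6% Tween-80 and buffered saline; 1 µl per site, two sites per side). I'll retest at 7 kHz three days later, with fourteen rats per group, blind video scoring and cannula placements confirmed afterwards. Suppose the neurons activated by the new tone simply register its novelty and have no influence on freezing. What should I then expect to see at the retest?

In c-fos-lacZ rats, strongly activated neurons make β-galactosidase, which is abundant by about 90 minutes. The enzyme converts Daun02 into daunorubicin, which lastingly silences or kills those cells. Your infusion should therefore disable the lateral amygdala neurons recruited by the 7 kHz session while largely sparing their neighbours.

If those neurons only register novelty and have no influence on freezing, you should expect both groups to freeze at similarly low levels at the retest. The averages may creep upward, because you selected low scorers and some will have scored low by chance, but randomizing after selection makes that drift common to both groups. The comparison that counts is Daun02 against vehicle.

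Could Daun02 change freezing by disrupting the lateral amygdala generally? That would require substantial toxicity in cells without the enzyme, where the prodrug has little activity. The cannulas, infusion volume, DMSO and Tween are shared by both groups, and three days allows acute effects to pass. Broad damage here would also tend to reduce freezing, which is already low, so it is unlikely to alter your prediction or to mimic a rise in fear.

You can write: "Daun02-treated rats will continue to freeze little to 7 kHz and will not differ appreciably from vehicle-treated rats." A clear increase after Daun02 would count against the novelty-only account and suggest that those neurons normally help restrain fear of the new tone.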